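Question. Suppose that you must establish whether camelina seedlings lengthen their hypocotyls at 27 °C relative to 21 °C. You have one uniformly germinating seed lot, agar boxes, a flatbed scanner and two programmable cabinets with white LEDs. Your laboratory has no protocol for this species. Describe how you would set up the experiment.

Model answer. The trait being measured answers to more than the factor being tested. Whenever that is so, supposedly neutral settings help determine the size of the effect, and settings that each work in separate protocols may fail when combined.

For hypocotyls, those settings include lighting and the timing of warmth. In camelina's relative Arabidopsis, seedlings warmed from germination in long days respond well in dim light but hardly at all in bright light. Yet bright light works after cool pre-growth, and can work in short days. Even losing the photoreceptor CRY1 can raise or lower the percent response according to regime, for reasons unknown. Camelina may differ, but one arbitrary combination could wrongly mark it as unresponsive.

I would therefore select intensity, schedule and day length jointly, by piloting both temperatures in three arrangements. The first is four long days from germination at 10, 40 and 100 μmol m⁻² s⁻¹. The second, in long days at 100, is four days at 21 °C followed by four at the assigned temperature. The third is seven 8-hour days at 150. With at least 30 seedlings per group and three biological replicates, I would compare absolute lengths and percent increases, then adopt the clearest regime whole.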